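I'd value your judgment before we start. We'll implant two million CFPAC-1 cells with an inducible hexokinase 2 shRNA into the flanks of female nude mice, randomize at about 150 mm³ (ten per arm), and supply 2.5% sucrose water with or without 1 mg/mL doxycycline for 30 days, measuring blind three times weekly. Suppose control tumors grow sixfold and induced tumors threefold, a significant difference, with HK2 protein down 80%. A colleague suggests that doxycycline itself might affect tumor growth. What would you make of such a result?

Let's put ourselves inside a tumor cell. Doxycycline arrives in gentle waves as the mouse drinks, the hairpin switches on, and over several days HK2 falls to a fifth of normal. We still have HK1, but less capacity to trap glucose in a poorly perfused tumor, so slower growth makes sense. Sixfold versus threefold means our doubling time stretches from about 12 to 19 days, a growth rate roughly 40% lower.

Our mitochondrial ribosomes also meet the doxycycline, and these two arms cannot separate that from knockdown. Could it supply the whole 40%? At this drinking-water dose, plasma levels are roughly a few tenths to one microgram per millilitre, much of it protein bound. Some mitochondrial effects can begin near that range, but marked growth inhibition generally takes several to tens of micrograms per millilitre. We might feel a small effect, perhaps more with glycolysis weakened, but the drug alone is unlikely to slow us that much.

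We also depend on our host, who may drink less of the bitter water. The sucrose is there to limit that, and dehydration or underfeeding severe enough to explain this result should show in body weights and bottle consumption.

Finally, the hairpin could silence something else we need. The 80% fall shows that it reached HK2 and remained active at harvest, although specificity rests on a second hairpin or a rescue.

We would read the result as good evidence that inducing the knockdown slows established CFPAC-1 tumors, most likely through loss of HK2, with doxycycline itself a minor contributor at most. We would go ahead, tracking weight and water intake. Since the work hasn't started, inducible nontargeting tumors with and without doxycycline would measure your colleague's effect directly, and we would expect both groups to grow at close to the control rate.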